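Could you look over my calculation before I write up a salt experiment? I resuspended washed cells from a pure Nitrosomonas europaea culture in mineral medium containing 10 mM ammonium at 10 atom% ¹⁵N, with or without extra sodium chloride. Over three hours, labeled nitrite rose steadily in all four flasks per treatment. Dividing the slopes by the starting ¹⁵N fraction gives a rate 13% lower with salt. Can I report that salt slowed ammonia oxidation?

Keep your calculation and report the decrease, provided its confidence interval across flasks excludes zero. Using the starting fraction misleads when organisms release enough unlabeled ammonium to dilute the tracer, as often happens in natural water. Unequal dilution between treatments can then imitate an effect of this size. Your washed cells, however, sit in 10 mM ammonium. Lowering its labeling by even 1% would take about 100 µM of fresh ammonium, far more than they could plausibly release in three hours. The starting fraction holds throughout, so you need no further incubations.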